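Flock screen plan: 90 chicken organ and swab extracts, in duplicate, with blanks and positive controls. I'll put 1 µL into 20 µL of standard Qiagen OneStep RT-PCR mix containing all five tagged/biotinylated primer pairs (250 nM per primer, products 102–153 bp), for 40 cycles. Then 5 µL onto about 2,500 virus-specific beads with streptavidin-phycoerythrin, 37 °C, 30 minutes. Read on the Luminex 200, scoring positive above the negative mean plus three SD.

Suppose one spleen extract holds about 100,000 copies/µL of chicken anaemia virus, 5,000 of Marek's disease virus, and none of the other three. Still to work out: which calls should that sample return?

I picture a Marek's genome entering the tube among 5,000 copies, alongside 100,000 of chicken anaemia virus. Both are DNA, so they sit unharmed through reverse transcription and start amplifying after the hot start. The twentyfold gap puts Marek's only four or five cycles behind.

Would it find the supplies gone? Its primers are its own, and its competitor stops at about 250 nM product. That consumes at most roughly 75 µM of the standard 1,600 µM total nucleotides. Polymerase could become busy as the leader plateaus, around cycle 25 to 30, but Marek's is by then well amplified and has ten or more cycles left. Masking would need a much larger starting gap or a very poor primer pair.

Next its product finds its own beads, though it shares the reporter. The 5 µL carries about 6 pmol of biotin, whether on primers or products, so a second infection adds no extra demand for streptavidin. The positive controls face the same load.

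I expect positive calls for chicken anaemia virus and Marek's disease virus in both duplicates, and negative calls for the other three. The endpoint signals need not preserve the twentyfold difference.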